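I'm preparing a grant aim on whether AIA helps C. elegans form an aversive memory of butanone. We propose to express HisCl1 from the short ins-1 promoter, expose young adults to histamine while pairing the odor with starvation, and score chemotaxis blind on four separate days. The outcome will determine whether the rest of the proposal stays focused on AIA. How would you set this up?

Build the aim around a broad gcy-28d::HisCl1 line, compared with the same line after HisCl1 is knocked down in AIA. Histamine all but eliminates learning in the former, and the knockdown restores it. Your short ins-1 line can be expected to keep learning, so relying on it would steer the proposal away from a relevant neuron.

For the methods, specify an integrated line from a 5 ng/µL injection, with its expression mapped. Since several cell types carry the channel, the knockdown is what ties the defect to AIA. Produce it with sense and antisense HisCl1 plasmids at matched concentrations, both using the long ins-1 promoter. Assess RNA spread by targeting a coexpressed GFP in the same manner, noting that weakly labeled cells such as ASI are hard to judge.

Use 90 minutes of food-free conditioning with 1 mM butanone and 10 mM histamine, followed by washing and histamine-free testing. Your no-histamine groups must learn, and your histamine-only groups must retain normal attraction.

Write the milestone this way: if AIA knockdown rescues learning under histamine, the remaining aims proceed with AIA.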